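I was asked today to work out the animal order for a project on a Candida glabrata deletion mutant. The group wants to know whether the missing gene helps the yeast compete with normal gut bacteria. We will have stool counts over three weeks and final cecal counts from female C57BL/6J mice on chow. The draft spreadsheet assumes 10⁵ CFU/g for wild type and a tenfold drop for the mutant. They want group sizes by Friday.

Most people would put those numbers into a power calculation and add antibiotics to secure the baseline. But disturbing the competitors could hide the very defect I am looking for.

On plain water I should expect nearer 10³ CFU/g in the cecum, if the yeast stays at all. Three-week carriage rests on one facility's experience. Elsewhere it can disappear within days, and the difference is unexplained. I cannot size anything until I know what happens here.

So Friday's order will be for a pilot. I will give several untreated cages one gavage of 10⁸ wild-type cells per mouse, house saline controls separately, follow stool, and plate ceca on day 21. Plating 0.1 mL undiluted from 50 mg in 1 mL detects 200 CFU/g. A tenfold drop would fall below that, so I need less buffer and more plates.

If most mice plateau and stay positive while controls stay negative, I will size the groups around the fraction still colonized as well as log counts. If not, I will check viability and sensitivity, knowing that clearance may be real.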